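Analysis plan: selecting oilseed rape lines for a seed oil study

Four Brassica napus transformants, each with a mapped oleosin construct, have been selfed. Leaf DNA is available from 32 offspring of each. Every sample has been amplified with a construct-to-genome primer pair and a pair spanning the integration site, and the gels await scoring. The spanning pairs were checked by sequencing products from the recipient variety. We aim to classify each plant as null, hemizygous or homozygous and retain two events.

Sequence the spanning product from each two-band plant before accepting it as hemizygous. The recipient variety is an inadequate specificity control because its intact target can outcompete the other subgenome's copy. Homozygotes have no amplifiable target, so that copy may supply an identical-looking band. How often this happens is not established, so each assay will be checked.

Reads will be compared at diagnostic positions with the A and C subgenome copies, any paralogs, and the genomic segment of the junction product. Three rules will apply.

1. Plants with target reads will be scored as hemizygous.
2. Plants with consistently off-target reads will be scored as probable homozygotes. Confirmation requires redesigned primers, with additional 3' mismatches to the related copies, that amplify hemizygous siblings but not these plants.
3. Families with only target reads and no homozygotes will be assessed using (2/3)^n, the chance of that outcome among n carriers. At twelve carriers this is below 1%, so we will suspect an abnormal insertion and prefer other events.

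Sequencing will end for an assay once a confirmed homozygote gives no spanning band under the same conditions.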